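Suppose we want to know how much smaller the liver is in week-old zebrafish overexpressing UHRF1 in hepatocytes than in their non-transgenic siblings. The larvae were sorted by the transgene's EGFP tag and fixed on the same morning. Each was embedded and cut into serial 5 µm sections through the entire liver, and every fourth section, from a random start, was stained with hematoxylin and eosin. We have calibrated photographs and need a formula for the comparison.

Begin with what creates an outline. If a liver profile has area A and a fraction f is recognizable, the traced area is fA. The measured ratio between genotypes is therefore the true ratio multiplied by f(transgenic) / f(sibling).

In whole mounts stained with Cy3-streptavidin, f depends on endogenous biotin. By day 7, it approaches zero in UHRF1 livers while staying near one in siblings. That setting calls for tracing transgenics by EGFP and siblings by Cy3, after confirming agreement between the labels at day 5.

These larvae, however, were sectioned and stained with hematoxylin and eosin. Liver is recognized by its structure and position, whatever its biotin content. Thus f is essentially one in both groups, and ordinary tracing is valid.

Each sampled section represents 4 × 5 = 20 µm of tissue, so V = 20 µm × the sum of traced areas. Outline the liver blind to genotype and calculate V for each larva. The size ratio is exp(mean ln V in transgenics − mean ln V in siblings), with larvae as the replicates for its confidence interval.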